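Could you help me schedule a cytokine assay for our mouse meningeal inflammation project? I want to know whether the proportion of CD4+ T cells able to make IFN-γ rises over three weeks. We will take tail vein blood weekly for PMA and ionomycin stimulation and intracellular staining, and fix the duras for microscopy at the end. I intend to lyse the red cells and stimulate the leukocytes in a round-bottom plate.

Your cytokine samples are blood, which is already a suspension. Stimulating before digestion is worth considering when the cells come from mouse dura, where that workflow gives substantially better immune cell viability. Your duras are only being imaged, and blood has no digestion to reorder.

Collect into heparin, lyse, wash, and stimulate for about four hours with a secretion blocker, keeping an unstimulated well per sample. Stain for viability and surface markers, then fix, permeabilize and stain for IFN-γ. Use your planned plate assay at every time point.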